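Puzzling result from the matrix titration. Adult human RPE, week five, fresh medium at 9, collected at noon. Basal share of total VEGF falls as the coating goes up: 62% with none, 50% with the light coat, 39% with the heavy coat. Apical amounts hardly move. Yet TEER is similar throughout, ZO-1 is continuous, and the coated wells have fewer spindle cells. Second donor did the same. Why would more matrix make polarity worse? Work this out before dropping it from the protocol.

Polarity is probably fine. A three-hour VEGF ratio can look flat or reversed in polarized RPE on coated inserts, possibly because the coating binds basal VEGF or slows its passage. With apical output steady, your numbers mean basal recovery fell about 60%, whereas misdirected secretion should raise the apical amount.

Compare the coats by staining cross-sections for bestrophin-1 (BEST1). Divide basolateral by apical intensity, each per unit signal area. Similar ratios above one in both donors mean polarity is preserved.

To explain the drop, collect at 3, 24 and 48 hours from separate wells. A basal share that recovers with time suggests delay. Also add about 1 ng/mL VEGF above cell-free inserts at each coating level and measure both chambers. Slow transfer means hindered diffusion, and missing VEGF means binding. If neither shows up, compare VEGFA mRNA, since coated cells might simply make less VEGF.

I'd keep the matrix and, if BEST1 ratios tie, use the lightest coat that suppresses spindle cells. Collect for at least 24 hours, but treat VEGF as supporting evidence, since coating effects may persist.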